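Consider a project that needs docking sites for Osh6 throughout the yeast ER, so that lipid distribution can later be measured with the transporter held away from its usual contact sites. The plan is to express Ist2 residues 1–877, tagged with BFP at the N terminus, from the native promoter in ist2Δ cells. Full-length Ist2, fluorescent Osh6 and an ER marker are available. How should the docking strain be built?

Establish where the docking protein goes before measuring any lipids. Although it keeps its transmembrane domain and Osh6-binding region, this truncation can mislocalize and look aggregated, even at native promoter strength on a low-copy plasmid. A lipid change might then reflect a shortage of working Ist2.

The outcome varies among laboratories, so image several of your own transformants beside full-length Ist2, using the ER marker. Include a truncation ending in a CAAX prenylation motif. That anchor restores normal localization, but it serves only as a control here, since it returns the tail to the plasma membrane.

If the plain truncation is clumped, faint or misplaced, the first things to try are another tag, another cut point, or a graft of residues 704–761 onto another ER protein. None has been tested. Try several graft positions, because this region recruits Osh6 poorly when it sits beside the transmembrane domain in a long Ist2 tail.

Choose as your docking site an intact construct that spreads evenly through the ER, nuclear ring included, and recruits Osh6 there.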